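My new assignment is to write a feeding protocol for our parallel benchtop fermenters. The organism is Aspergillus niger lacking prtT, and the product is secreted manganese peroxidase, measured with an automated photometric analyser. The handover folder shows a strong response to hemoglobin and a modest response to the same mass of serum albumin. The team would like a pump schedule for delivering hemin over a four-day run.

Before programming a pump, I need evidence that heme is what these cultures lack. The albumin vessel cannot provide it, because albumin gives only a small share of the benefit that other proteins can. Even without prtT, this fungus can respond as strongly to heme-free soy or milk as to hemoglobin, and ignore hemin entirely.

My first run will have five conditions: no supplement, 5 g/L filtered hemoglobin, 5 g/L autoclaved soy protein, freshly dissolved hemin, and soy with hemin. All will contain 5 g/L casamino acids and start at 25 °C and pH 4.5. Skim milk at 7.5 g/L comes next, with its own protein-matched benchmark.

I will sample daily, since the control may peak early. After blank correction, I want (soy − control)/(hemoglobin − control) at each time. If that approaches or exceeds one, I will build the protocol around soy, allowing for harder purification. Hemin gets a pump only if it adds activity.

Experience elsewhere is mixed, and flask behaviour may not carry into stirred vessels, so I will repeat the run before committing.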